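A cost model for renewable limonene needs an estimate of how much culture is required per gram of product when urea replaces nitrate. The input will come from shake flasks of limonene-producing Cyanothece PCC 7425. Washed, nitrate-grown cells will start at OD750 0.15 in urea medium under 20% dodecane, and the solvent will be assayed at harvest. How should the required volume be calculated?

Each measurement arises from cells growing, making limonene and releasing it into the solvent. Recovered yield is therefore

Y = concentration in dodecane × dodecane volume / culture volume.

With Y in mg/L, one gram requires 1000/Y litres. Any harm done by the collection method thus inflates the required volume. Here, dodecane added at inoculation reduces growth and recovered limonene on urea, although it barely affects growth on nitrate. The model would charge that whole loss to the feedstock.

To obtain a better Y, start on 1 mM urea without solvent, add the dodecane at 72 hours, and feed another 1 mM on days 4 and 8. Why does waiting lessen the harm? My best guess is that a denser culture copes better, though time to adjust to urea is also plausible.

Even then, Y on urea reaches at most about half its nitrate value, which makes 1000/Y roughly double or more. Use the yield from the delayed overlay, and budget provisionally for at least twice the culture volume.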